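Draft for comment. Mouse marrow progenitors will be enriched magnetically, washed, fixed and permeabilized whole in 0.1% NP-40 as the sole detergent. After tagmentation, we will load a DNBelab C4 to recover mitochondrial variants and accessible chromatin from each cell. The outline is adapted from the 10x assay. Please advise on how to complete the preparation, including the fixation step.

Comments. Losing mtDNA to Tween-20 or digitonin is the familiar concern, but this draft uses neither.

The unspecified step is liable to be filled in from another platform's method. That is risky because preservation determines what later enzymes must work through, and chemical bridges that one reaction tolerates may slow another.

The inherited choice would be formaldehyde, whose crosslinks are suspected of obstructing the C4 polymerase. Judging from limited cell-line evidence, mtDNA would make up under 20% of fragments, leaving many progenitors without a usable genotype. Specify methanol, which improves transcription start site enrichment on C4 and gives about 50% mtDNA in unsorted marrow. Run all spins for 5 minutes at 4°C.

1. Fix in 1 mL of precooled absolute methanol for 10 minutes on ice.
2. Spin at 300 × g, resuspend in 1 mL of cold PBS, and spin again.
3. Permeabilize in 100 µL of your NP-40 buffer for 10 minutes on ice.
4. Wash three times in detergent-free buffer at 400 × g.
5. Resuspend in PBS with 1% BSA, count and tagment.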